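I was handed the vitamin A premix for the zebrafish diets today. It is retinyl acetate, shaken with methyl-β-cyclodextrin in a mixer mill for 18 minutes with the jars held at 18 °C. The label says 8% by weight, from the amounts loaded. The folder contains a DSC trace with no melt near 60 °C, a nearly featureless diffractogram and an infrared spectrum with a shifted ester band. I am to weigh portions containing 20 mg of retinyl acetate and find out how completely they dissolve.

Traces like these arise whenever the original crystals disappear, whether the molecules become included, turn amorphous or break down. Retinyl acetate is low-melting and easily damaged, and the jar temperature tells me little about heat and shear where the balls strike. I therefore need the intact content before I weigh any doses.

I will extract three portions under dim light and run HPLC beside an unmilled blend. Intact ester divided by powder mass gives my loading, and dividing that by 0.08, with moisture accounted for, gives recovery. If it is low, I will extract for longer and assay washings from the jars and balls.

Each portion should weigh 20 mg divided by my measured loading. The label implies 250 mg, but if a third were gone I would need 375 mg. In that case I would rather try freeze-drying and assay again than feed the fish breakdown products.

I cannot borrow a loss figure from another compound, and this batch may be fine. After dissolution, I will check that solution plus residue accounts for the assayed dose.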